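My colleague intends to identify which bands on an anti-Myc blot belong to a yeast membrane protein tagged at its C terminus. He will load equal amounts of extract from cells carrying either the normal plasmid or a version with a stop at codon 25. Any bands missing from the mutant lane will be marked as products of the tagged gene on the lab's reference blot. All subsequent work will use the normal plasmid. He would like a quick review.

This design answers his question. I would object if he took an empty lane to mean that the mutant had no function, because an early stop allele can retain activity after its tagged bands are gone. For that claim, he would need an activity comparison with wild type, empty vector and an allele making no product.

His mutant serves only to identify bands, however, and any activity it retained would not change which reading frame they came from. He should go ahead and mark the disappearing bands as products of the tagged gene.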